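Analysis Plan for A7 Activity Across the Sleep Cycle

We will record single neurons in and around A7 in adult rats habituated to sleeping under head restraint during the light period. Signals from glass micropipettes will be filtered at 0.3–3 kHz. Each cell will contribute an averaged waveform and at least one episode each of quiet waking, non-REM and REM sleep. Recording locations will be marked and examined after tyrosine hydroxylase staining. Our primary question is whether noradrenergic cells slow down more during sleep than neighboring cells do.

Screen cells by the ratio D3/D2, taking values above about 1.7 as candidates. With the main peak facing up, D2 is the interval from spike onset to the baseline crossing after the peak, and D3 is the interval from that same onset to the next trough.

This measure captures the disproportionate trough delay of noradrenergic-type spikes. A duration threshold would mix in ordinary spikes that are slow throughout, while a notch requirement would exclude many likely noradrenergic cells. Either error could blur the sleep comparison.

The threshold was set retrospectively on sparse evidence, so we will check it before viewing state-related firing. Ordinary spikes should cluster around 1.5, and the final cutoff will sit in the gap above that cluster. Without a gap, we will report that the waveforms support no division.

Candidates recorded among stained neurons will form the putative noradrenergic group, and all other cells will form the comparison group. REM silence will have no role in assignment. We will verify that classifications hold across states and rates, compare sleep-related rate changes between groups, and repeat that comparison with borderline cells switched.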